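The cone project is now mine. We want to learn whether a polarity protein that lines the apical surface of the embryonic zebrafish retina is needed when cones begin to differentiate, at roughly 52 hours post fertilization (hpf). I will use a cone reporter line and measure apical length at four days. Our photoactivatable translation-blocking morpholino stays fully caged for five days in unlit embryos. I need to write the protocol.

Leaky caging is the obvious fear, but this reagent holds for longer than the experiment lasts. What concerns me more is that the target is already in place, and my tool only prevents its replacement. A structure denied new parts can run for as long as the old ones survive.

The apical lining is my set of old parts. Were I to switch on the lamp shortly before 52 hpf, young cones would probably draw on it and grow normally. I would then record no effect without ever having deprived them of anything.

I must allow nearly a day. That is an empirical figure from a handful of photoreceptor polarity genes, for which light at 42 hpf is already too late to do much. The protocol will therefore specify 30 hpf, subject to a pilot at six-hour steps from 24 to 42. I want the last of those that yields a strong cone defect in a properly layered retina, judged against unlit siblings. I will confirm that cones actually form before interpreting their lengths, and accept a normal result only if staining shows the protein depleted at 52 hpf.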